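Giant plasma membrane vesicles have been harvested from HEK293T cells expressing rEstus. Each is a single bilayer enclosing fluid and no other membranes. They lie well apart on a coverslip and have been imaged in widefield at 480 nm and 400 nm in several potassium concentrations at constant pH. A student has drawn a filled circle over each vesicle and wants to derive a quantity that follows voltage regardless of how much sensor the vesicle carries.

For N surface sensors with voltage-dependent brightnesses a(V) and b(V), the background-corrected signals are F480 = N·a(V) + I480 and F400 = N·b(V) + I400, where I denotes sensor in internal compartments.

In intact cells, I400 can be substantial even when I480 is negligible. That lowers the ratio, mimics depolarization and requires measuring only the rim.

These vesicles enclose no other membranes, so both I terms vanish. N cancels, leaving R = a(V)/b(V). Keep the filled circles, use each in both channels, and compute R = (mean F480 − background480)/(mean F400 − background400).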